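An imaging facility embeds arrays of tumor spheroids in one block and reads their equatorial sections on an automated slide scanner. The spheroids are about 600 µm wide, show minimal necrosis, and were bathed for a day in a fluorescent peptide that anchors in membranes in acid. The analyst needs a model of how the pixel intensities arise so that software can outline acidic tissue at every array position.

Start with what survives washing. For pH-low insertion peptide (pHLIP), a simple model at depth d is

P(d) = A(d) + ∫ k(d) C(d,t) dt.

Here A is adsorbed peptide, C is free peptide, and k is an insertion rate that increases with acidity. The integral spans the incubation and assumes that inserted peptide is retained, which is the likely mechanism.

Considering C alone predicts a steady inward decline. However, k rises toward the center, and the integral keeps growing even when supply is low. With variant 3 at 2 µM for 24 hours, accumulation wins. The outer 50 µm is moderately bright from A, both terms are small at roughly 50-100 µm, and the integral makes the core brightest by far.

Estimate A from parallel spheroids given non-inserting K-pHLIP. Scaling their profile K to the rim gives

S(d) = P(d) − K(d) × P(rim)/K(rim).

Have the software use background-subtracted 20 µm bins and outline where S climbs past the trough. Inspect those outlines yourself, because the expected shape rests on one colorectal line.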